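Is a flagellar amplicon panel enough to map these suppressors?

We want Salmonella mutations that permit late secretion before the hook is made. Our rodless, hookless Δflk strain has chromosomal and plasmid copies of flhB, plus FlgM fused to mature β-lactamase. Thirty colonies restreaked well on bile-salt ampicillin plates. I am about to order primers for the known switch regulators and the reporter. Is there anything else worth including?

Add secY, fliQ, fliP and fliR, and test each isolate with fliP deleted before calling it a switch mutant. Once extra FlhB conceals the usual recessive class, something like half the colonies may carry secY prl alleles, though your proportion could differ. These leak the intact fusion through Sec, remain resistant without fliP, and would look normal on your panel.

Those that need fliP may well have partially impaired FliPQR pores. These let FliK throw the switch without measuring any structure, probably because it passes through more slowly. Your panel would miss them too.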